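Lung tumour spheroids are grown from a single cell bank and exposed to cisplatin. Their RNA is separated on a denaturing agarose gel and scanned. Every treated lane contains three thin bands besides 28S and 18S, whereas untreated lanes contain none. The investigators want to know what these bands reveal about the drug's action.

Migration reflects length, so varied fragments smear and uniform fragments form bands. Chemotherapy typically gives the former in clean cells, but Mycoplasma can shift degradation toward the latter. Apoptosis can give bands too, so bands alone cannot identify their cause.

Replication cannot either, since one bank shares one infection, and untreated infected cells may look normal. An independent measurement is therefore required: test these spheroid cultures by Mycoplasma PCR before inferring mechanism. If they are positive, repeat with verified clean cells. Smearing then implicates infection, while persistent bands justify studying specific cleavage.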